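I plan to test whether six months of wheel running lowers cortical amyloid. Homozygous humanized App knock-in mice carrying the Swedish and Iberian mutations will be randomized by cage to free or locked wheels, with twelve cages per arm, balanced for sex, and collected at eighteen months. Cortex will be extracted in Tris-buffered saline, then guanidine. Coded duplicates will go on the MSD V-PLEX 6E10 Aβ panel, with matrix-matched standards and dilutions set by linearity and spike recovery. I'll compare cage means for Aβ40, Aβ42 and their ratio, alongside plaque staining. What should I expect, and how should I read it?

By eighteen months these mice should have established cortical plaques, with most Aβ in the guanidine fraction. The Swedish mutation raises production and the Iberian mutation shifts cleavage toward Aβ42, so I expect a high Aβ42 to Aβ40 ratio. Running starts at twelve months, while deposition is still climbing, so any benefit would probably be modestly slower accumulation.

Could the mutations also alter detection? The 6E10 antibody recognizes the N-terminal region of human Aβ, which humanization supplies. The Swedish changes sit just before the peptide and the Iberian change lies beyond residue 42, so the peptides I measure have the normal human sequence. Although 6E10 also binds APP and soluble APPα, the panel's end-specific capture antibodies should keep those from being counted.

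Guanidine can disrupt antibody binding as readily as it dissolves plaques, but matched standards, linearity and spike recovery already address that. The dilution needed for Aβ42 might leave Aβ40 near its quantification limit, which would show in those same checks and make the ratio my least certain measure. Homogenizing in saline can shear material off plaques, so that fraction represents easily extracted Aβ rather than strictly what was soluble in life. Wheels provide something to climb and explore, but locked wheels do too. Cagemates will run unequally, which may dilute the effect without invalidating a randomized comparison of cage means.

I will go ahead as planned. Lower guanidine-extracted Aβ42 together with less plaque staining would mean that wheel access reduced cortical amyloid accumulation, though it would not distinguish production from clearance. A change confined to the saline fraction or the ratio would be weaker evidence. Twelve cages per arm could miss a small benefit, so if the groups look alike, the confidence interval will tell me how large a reduction I can exclude.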